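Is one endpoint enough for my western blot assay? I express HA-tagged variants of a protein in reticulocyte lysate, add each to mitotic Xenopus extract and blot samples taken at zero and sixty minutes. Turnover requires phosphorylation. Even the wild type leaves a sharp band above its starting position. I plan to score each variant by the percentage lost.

First compare untreated substrate with a dephosphorylated portion, including intermediate time points. Lysate kinases can give your protein a head start toward a hyperphosphorylated form that escapes degradation, lowering the percentage lost.

Incubate part of each translation with bead-bound alkaline phosphatase for 30 minutes at 37°C, using enough to leave only the fastest band. Pass both portions through desalting spin columns, removing the beads, and assay them in the same extract. Sum all bands relative to time zero. More complete loss after treatment points to this bias. The evidence rests on one protein, so skip treatment if yours behave alike.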